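Does the right address guarantee delivery? In leaf cells incubated without light, a protein addressed to the chloroplast's internal membranes can enter the organelle and get no further. The last step probably requires a proton gradient produced by illumination. Botanists check by comparing lit and dark plates, because arrival depends on transport as well as labelling.

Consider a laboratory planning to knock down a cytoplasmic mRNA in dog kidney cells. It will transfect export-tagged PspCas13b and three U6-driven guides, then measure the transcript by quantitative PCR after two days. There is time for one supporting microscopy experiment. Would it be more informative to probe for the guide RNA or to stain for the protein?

This plan trusts an address label to put a two-part tool in the right place. Such a tool is only as effective as its scarcer part at the destination. Like the stalled plant protein, U6 guides largely fail to finish the trip, remaining nuclear in human cells even when Cas13b is cytoplasmic. Dog cells may do likewise, so a reassuring protein stain could shift blame onto sound spacers.

Probe the guide, using fluorescent hybridisation with a nuclear counterstain and Cas13b co-expressed. If it is mainly nuclear, the remedy lies in how it is transcribed. In human lines, a U1 cassette yields capped, exported guides and better knockdown. Use its promoter and an adenosine start, substitute the guide for the entire snRNA, including the Sm site and stem-loop 4, and keep the downstream region and 3′ box. Then compare knockdown using identical spacers.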